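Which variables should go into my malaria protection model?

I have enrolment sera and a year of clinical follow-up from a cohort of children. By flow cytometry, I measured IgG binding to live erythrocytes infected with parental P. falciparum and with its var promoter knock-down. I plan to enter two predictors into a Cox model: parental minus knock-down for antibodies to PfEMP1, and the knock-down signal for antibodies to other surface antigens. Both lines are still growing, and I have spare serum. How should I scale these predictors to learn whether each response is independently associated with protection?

Remeasure the baseline before you scale anything. The knock-down appears to keep some PfEMP1 on its surface, so roughly half of your second predictor may be anti-PfEMP1 IgG. Your model could then credit other antigens with protection associated with PfEMP1, and rescaling would not fix that.

A matched knockout of the trafficking protein SBP1 is the preferred baseline. Without one, treat the knock-down with mild trypsin. The dose provides the selectivity: 10 µg/mL generally cleaves PfEMP1, whereas RIFINs reportedly survive this but are cleaved at 1 mg/mL.

1. Try 0, 5 and 10 µg/mL with a few reactive sera. Look for both lines to level off at a similar floor. If knock-down binding does not fall while parental binding drops to meet it, keep your original baseline.
2. Divide stage-matched pigmented trophozoites of each line between PBS alone and PBS with 10 µg/mL TPCK-treated trypsin. Incubate for 15 minutes at 37 °C, add trypsin inhibitor and wash.
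3. Stain all four preparations together with each serum at 1:10, including malaria-naive controls.
4. Subtract uninfected-cell from infected-cell geometric mean fluorescence. Retain sera whose mock parental signal exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean. Record the other children as nonresponders.
5. Label mock parental P, mock knock-down K, and trypsinized knock-down or untreated knockout T.

**Use P − T and T as your predictors.** Dividing each by P gives the PfEMP1 and other-antigen shares. Refit with P − K and K as a sensitivity analysis.

Evidence for this correction is limited, and the leftover PfEMP1 is inferred. Either baseline might also lose other antigens, so blot for RIFIN and STEVOR, with high-dose trypsin as a cleavage control and an intracellular protein to confirm intact cells. Digestion will not work for resistant PfEMP1, including some VAR2CSA types, and an association with T cannot identify a particular antigen family.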